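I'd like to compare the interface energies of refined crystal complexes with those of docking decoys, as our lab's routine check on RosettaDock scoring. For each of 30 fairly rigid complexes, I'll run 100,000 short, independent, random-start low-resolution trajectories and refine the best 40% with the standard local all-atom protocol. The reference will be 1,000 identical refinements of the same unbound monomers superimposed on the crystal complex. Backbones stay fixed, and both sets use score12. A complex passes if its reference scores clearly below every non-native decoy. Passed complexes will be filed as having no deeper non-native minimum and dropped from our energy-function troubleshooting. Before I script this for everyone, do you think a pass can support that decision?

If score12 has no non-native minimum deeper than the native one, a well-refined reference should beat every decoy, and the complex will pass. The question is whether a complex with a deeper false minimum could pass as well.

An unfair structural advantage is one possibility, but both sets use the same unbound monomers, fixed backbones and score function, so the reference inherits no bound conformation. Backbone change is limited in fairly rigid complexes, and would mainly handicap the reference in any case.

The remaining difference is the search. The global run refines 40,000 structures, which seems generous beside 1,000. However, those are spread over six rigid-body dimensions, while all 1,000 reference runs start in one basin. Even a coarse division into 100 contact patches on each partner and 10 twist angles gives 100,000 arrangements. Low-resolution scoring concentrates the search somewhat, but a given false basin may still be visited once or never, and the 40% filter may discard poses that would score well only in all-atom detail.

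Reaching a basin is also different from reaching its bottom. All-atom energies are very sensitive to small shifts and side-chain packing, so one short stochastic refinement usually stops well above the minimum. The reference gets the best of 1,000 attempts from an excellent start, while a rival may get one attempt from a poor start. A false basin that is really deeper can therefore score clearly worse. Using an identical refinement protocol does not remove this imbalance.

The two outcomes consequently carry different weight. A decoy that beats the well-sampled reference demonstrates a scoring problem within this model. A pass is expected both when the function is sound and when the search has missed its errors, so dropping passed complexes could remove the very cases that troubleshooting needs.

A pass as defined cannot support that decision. What remains to be decided is which stage needs strengthening. Refinement is local, so however often it is repeated, it can only deepen basins that the low-resolution stage has already supplied. A false minimum that was never visited stays invisible. The remedy must therefore change how the six rigid-body dimensions are explored.

Replica-exchange Monte Carlo is suited to this, because high temperatures release trapped poses while low temperatures concentrate sampling in favourable sites. Its advantage over many short trajectories is an empirical matter that this argument does not prove. In the limited experiments available, it tends to find lower energies for similar effort, often including non-native funnels beneath the refined crystal complex. Rerunning a few passed complexes this way would reveal any such overturned verdicts.

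The lab script should generate its decoys with several independent replica-exchange runs, then apply the same all-atom protocol and score12 to decoys and reference. Convergence should be judged by repeated binding and release, with separate runs occupying the same regions. A complex fails if a clearly deeper non-native basin appears, and passes provisionally if the converged search leaves the native basin clearly lowest. All other outcomes are inconclusive and remain in troubleshooting.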